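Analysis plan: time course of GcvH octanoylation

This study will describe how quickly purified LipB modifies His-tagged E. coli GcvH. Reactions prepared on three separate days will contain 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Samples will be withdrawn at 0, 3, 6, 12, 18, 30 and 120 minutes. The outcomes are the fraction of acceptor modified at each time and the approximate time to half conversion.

Samples will be quenched in SDS loading buffer to 1× and resolved by 12% SDS-PAGE, with the faster GcvH band scored as octanoylated. The 126 Da addition would be undetectable if migration followed mass. For this small acidic protein it does not, and the modified form moves visibly ahead. A native gel of the same percentage distinguishes the forms less clearly.

Quenched samples will be held at −20 °C until a mixture of apo protein and endpoint product gives two separate bands under our loading and running conditions. Every gel will carry that mixture, apo protein alone and a no-enzyme control. Band identity will rest on these lanes, since the ladder can mislead.

The modified fraction will be the lower band's intensity divided by the summed intensity of both GcvH bands in that lane, omitting LipB. Half-conversion time will be interpolated for each reaction.

Because the shift is established only qualitatively, we will calibrate against defined mixtures. Separate 6- and 30-minute aliquots will be stopped in 0.1% trifluoroacetic acid and checked by C18 HPLC at 220 nm. Intact mass will confirm the endpoint product.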